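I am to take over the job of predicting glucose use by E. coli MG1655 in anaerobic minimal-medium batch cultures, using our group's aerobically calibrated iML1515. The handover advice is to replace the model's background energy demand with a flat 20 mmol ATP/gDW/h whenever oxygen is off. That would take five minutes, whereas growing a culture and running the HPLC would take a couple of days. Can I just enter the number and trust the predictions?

No, I need to check it. The advice has a real basis: with NCM3722 derivatives on glucose, the maintenance that fits fermenting cells is about 20 and barely moves with growth rate, while fast aerobic cells need a fitted value near 70. Respiration might be less efficient than modelled, or cells might burn surplus ATP, but neither explanation is proven. These are fitted remainders rather than measurements of ATP use. My strain is also different, and the gap isn't consistent from lab to lab, so our old values could be fine.

If I couldn't get data, I would begin with zero slope and an intercept of 20, then vary both. But I can get data. One fast anaerobic culture will give me growth, glucose uptake and succinate secretion. I'll shut off oxygen, pin growth and succinate, and see whether our existing maintenance gives a minimum glucose uptake within error of my measurement.

If so, I'll keep it for that condition. If not, I'll measure several growth rates and fit slope and intercept freely. I'm booking the HPLC.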